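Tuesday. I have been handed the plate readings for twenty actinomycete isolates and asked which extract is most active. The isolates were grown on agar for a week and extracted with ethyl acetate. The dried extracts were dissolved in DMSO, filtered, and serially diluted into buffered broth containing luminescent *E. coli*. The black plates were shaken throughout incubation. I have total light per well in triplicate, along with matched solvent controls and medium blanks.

These extracts are probably rich in hydrophobic compounds, and I have only one number per well, so could surviving cells be hiding activity? That happens when a reporter is set in agar over a producer. A poorly diffusing antibiotic can leave cells glowing at the wall, and the reader counts them with everything else.

Here, though, agar was used only to grow the isolates. The assay wells hold dissolved extract in shaken liquid, so every reporter cell meets the same concentration. There are no living isolates competing with the reporter either, which means I have no reason to insist on complete darkness. Partial inhibition is usable information.

I will do the ordinary dose-response analysis:

Inhibition (%) = 100 × [1 − (sample − blank)/(solvent control − blank)].

Then I will fit a four-parameter logistic curve for each extract and compare IC50 values with their confidence intervals. Anything that never reaches half inhibition gets reported as above the highest tested concentration. The ranking will describe the crude extracts, since I do not know how much active compound each contains.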